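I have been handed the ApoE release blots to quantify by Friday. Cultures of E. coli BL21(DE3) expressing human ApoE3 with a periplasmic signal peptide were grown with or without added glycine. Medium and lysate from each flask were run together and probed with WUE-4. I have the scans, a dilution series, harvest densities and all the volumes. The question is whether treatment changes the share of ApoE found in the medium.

The obvious first move is to measure the bands, scale them to the whole culture and divide medium by total. That assumes the antibody responds equally to ApoE in every lane.

With WUE-4, I would question that in mammalian cells. It under-reads sialylated ApoE even after SDS-PAGE, and sialylation can be higher in medium or rise with treatment, as in primary hepatocytes under MTP inhibition. There I would need paired neuraminidase and mock digests.

But this protein was made in BL21(DE3), which does not glycosylate or sialylate ApoE. Glycine will not change that. Neuraminidase would have nothing to remove from it, so ordinary densitometry is appropriate.

I will subtract background and use the dilution series to confirm that the bands are in the linear range. Dividing each signal by the proportion of that sample loaded gives M for medium and C for cells. I will then compare M / (M + C) between treated and untreated flasks, counting each flask as one replicate. I will label it the fraction in the medium, since lysis can contribute too.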